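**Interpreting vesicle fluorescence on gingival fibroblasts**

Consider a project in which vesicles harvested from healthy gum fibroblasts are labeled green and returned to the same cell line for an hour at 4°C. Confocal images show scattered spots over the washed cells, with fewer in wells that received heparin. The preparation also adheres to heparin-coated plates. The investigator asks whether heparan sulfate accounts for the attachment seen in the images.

Each spot appears where labeled material reached a binding site and survived washing, so the signal reflects access as well as affinity. Heparan sulfate (HS) may restrict access, perhaps through charge or by covering sites, even when the more highly sulfated heparin binds and blocks the vesicles. Only removal reveals which role it plays.

With fibroblasts, prepare for two to three times more signal after stripping either surface. Adjust the confocal on a stripped sample, preserving linear detection between 0.1 and 5 times control.

Give cells heparinases I and III at 1.2 and 0.6 milliunits/mL for an hour at 37°C. In another arm, give vesicles half those concentrations overnight at room temperature, then repurify and match counts. Verify HS loss and pair each arm with a mock. After binding, divide integrated fluorescence by nuclei, using a common threshold, and take the geometric mean of treated-to-mock ratios across independent repeats.

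An increase indicates a barrier. This behavior is not seen in every laboratory, so confirm it in the gingival line.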